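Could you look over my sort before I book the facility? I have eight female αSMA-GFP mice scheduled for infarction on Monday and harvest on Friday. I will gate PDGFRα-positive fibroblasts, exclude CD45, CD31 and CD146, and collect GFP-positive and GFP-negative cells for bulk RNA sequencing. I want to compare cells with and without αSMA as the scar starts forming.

First, co-stain GFP and intracellular αSMA in pilot day 4 hearts, and count how many αSMA-positive fibroblasts are green. Expect only about one in five, probably because the reporter trails the protein. Most green cells will be genuine, so the sort can look excellent while sending most myofibroblasts into your control tube. Evidence for this comes from one line, which makes your own pilot essential.

Set thresholds with identically processed injured nontransgenic hearts, uninjured fibroblasts and fluorescence-minus-one controls. Reasonable targets for keeping your design are agreement above 90% in both directions and αSMA in fewer than 10% of GFP-negative cells.

If the pilot fails and Friday is essential, sort on the protein. Apply fixable viability dye and surface antibodies, fix and permeabilize under RNA-preserving conditions, and stain αSMA with RNase inhibitors. Exclude green cells from the antibody-negative group. Test RNA quality first, and use fixation-compatible kits.

Alternatively, validate day 10, when agreement should be high but the scar is older. Either way, check both fractions for αSMA and Acta2 RNA before sequencing.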